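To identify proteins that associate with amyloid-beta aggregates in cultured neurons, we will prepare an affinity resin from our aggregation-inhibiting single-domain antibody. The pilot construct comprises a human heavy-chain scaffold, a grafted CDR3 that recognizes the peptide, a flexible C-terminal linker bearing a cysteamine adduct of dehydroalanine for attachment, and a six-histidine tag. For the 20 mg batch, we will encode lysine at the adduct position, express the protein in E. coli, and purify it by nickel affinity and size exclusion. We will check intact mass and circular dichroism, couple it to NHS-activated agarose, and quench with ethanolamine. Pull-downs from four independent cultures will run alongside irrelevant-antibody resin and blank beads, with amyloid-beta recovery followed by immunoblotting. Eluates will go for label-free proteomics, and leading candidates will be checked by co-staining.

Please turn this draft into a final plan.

The lysine substitution looks sound. The cysteamine adduct of dehydroalanine is essentially lysine with sulfur replacing one side-chain methylene, and both offer a primary amine to NHS agarose. Coupling will also occur through scaffold lysines and the N-terminus, but those were present in the pilot too. Intact mass and circular dichroism should catch a wrong or misfolded product, and amyloid-beta recovery will reveal whether coupling has seriously obstructed binding.

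The weaker step is concluding that an enriched protein arrived on amyloid-beta. Blank beads and the irrelevant antibody account for binding to agarose and shared antibody surfaces, but neither carries the grafted CDR3. A neuronal protein that sticks to that loop would be enriched in all four cultures and pass both controls. So could partners of amyloid precursor protein, if the epitope is accessible there. Co-staining would not reliably exclude either, since proteins can share a compartment without associating. How much this antibody cross-reacts is uncertain, but such hits could lead the list.

An aggregation inhibitor might also capture monomer or loosen aggregates during incubation. Because it meets the sample only after lysis, it cannot alter aggregation in the living neurons, but recovery on a denaturing blot will not establish which assembly state it captured.

The final plan should retain the 20 mg lysine construct, purification, coupling and analysis as drafted, adding a pull-down with the same active resin from matched, amyloid-beta-depleted material for each culture. Use untreated sister wells if aggregates are added externally, or gamma-secretase-inhibited wells if the peptide is endogenous, confirming depletion on the planned immunoblot. Advance to co-staining only proteins enriched over this sample and both existing controls, and describe them as candidate amyloid-beta-associated proteins until staining places them at aggregates.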